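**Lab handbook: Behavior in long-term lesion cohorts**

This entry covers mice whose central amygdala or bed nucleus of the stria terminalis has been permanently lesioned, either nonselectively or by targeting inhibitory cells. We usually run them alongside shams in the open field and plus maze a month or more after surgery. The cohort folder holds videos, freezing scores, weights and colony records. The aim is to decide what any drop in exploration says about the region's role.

Rule on seizures before you rule on anxiety. Both regions are mostly GABAergic, so either kind of lesion removes inhibition and may produce epilepsy within one to two months.

1. **Rewatch the videos with group labels hidden.** Include transfers, since a new environment seems to trigger seizures. Assign modified Racine scores of 1 for facial movements, 2 for head nodding, 3 for clonus of one forelimb, 4 for bilateral clonus with rearing, 5 for falling and 6 for death. Look up unexplained losses, because seizures can kill.
2. **Run synchronized video-EEG in both groups, including during testing.** This step is essential because cameras miss subtle seizures, and a mouse that looks healthy at home may seize in the maze. Use frontal and parietal screws referenced over the cerebellum, sampled at 1 kHz. Cover several home-cage days, the transfer and the assay.
3. **Match each pause to its trace.** Fear, seizures and postictal suppression can all leave a mouse still. Mark spikes, and mark large discharges followed by flattening as generalized seizures. Calibrate thresholds on baseline and sham recordings to avoid flagging normal activity.
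4. **Give seizure incidence and two behavioral analyses.** Keep all data in one, and remove seizures and the time until EEG recovery in the other, to show their contribution. Chronic epilepsy could explain what remains, and brief negative recordings cannot exclude rare or deep events.
5. **Use reversible acute inhibition or earlier tests for questions about normal function.** These allow less time for epilepsy to develop, but still need EEG because neither is proven free of seizures.
6. **Word interim claims cautiously.** Write "effect of ablation" and list seizures as a possible explanation. Support is thin and comes from male mice, with the novelty trigger and the bias in anxiety scores unmeasured. Check females, partial lesions and small subtypes by recording them.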